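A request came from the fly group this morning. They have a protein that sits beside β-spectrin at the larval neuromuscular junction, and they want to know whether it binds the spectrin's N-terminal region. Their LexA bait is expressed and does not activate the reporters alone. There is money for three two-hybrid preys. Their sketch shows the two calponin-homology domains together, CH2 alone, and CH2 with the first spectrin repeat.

All three sketched preys contain a complete CH2, and therefore its first helix. In mammalian β-spectrins that helix can keep an interaction barely detectable even when CH1 has been removed. If the fly protein behaves similarly, I would be buying the same false negative three times. One prey has to start inside the domain.

First, I will align the fly protein with mouse βII-spectrin and mark individual helices on a structural model. Mouse residues 169–184 cover the stretch to remove. I must transfer the position by alignment, since the numbering will differ.

Second, I will design the essential prey, equivalent to mouse 185–411. It loses CH1 and the first CH2 helix but keeps the remaining CH2, the linker and repeat 1, because a site could cross those junctions.

Third, I will make the same prey with the helix restored. This pair tests inhibition, and the restored version also serves a partner that needs CH2 intact.

Fourth, I must choose the last construct. A short junction fragment equivalent to 231–349 would narrow the site, but nothing here excludes CH1 binding, so I will take the whole region through repeat 1.

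Fifth, I will spot all three with the bait and with empty vector on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Without inhibitor, weak and strong pairs can look alike. Tolerance will give me a ranking only.

Sixth, I will blot any weak prey for expression. If the cut version is positive, I will ask for follow-up tests with bait point mutants and equivalently truncated βHeavy-spectrin, since an opened fold may be sticky.

I will tell the group that the cut is an extrapolation from mammals, which the matched pair will check, and that masking would remain an inference. Relevance at the synapse needs separate experiments in flies.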